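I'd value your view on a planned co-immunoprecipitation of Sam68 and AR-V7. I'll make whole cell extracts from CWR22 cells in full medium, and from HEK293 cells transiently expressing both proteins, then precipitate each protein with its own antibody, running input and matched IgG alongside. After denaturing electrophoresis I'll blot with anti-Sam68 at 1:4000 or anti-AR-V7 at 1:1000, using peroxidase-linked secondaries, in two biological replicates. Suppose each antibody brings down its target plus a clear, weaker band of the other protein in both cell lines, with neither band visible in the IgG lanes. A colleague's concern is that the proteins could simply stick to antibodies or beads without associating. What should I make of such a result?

Let's imagine the association later proves wrong, and work out what could have got past our controls. We can start with your colleague's suggestion. If either protein stuck to beads or immunoglobulin in general, it should appear with matched IgG, given the same extract, washes and exposure. To explain a clear band, that background would have to be comparably strong, yet we see none. Antibody heavy chain runs near 50 kDa, below both Sam68 at about 68 kDa and AR-V7 at roughly 75 to 80 kDa, and should also show in the IgG lanes.

What IgG can't reveal is a specific antibody recognising the other protein. But we have recovery in both directions, so we would need two separate cross-reactions between unrelated proteins. That is unlikely. Overexpression could encourage association in HEK293 cells, but it can't account for the endogenous CWR22 result. A weaker partner band is also what we'd expect when only part of each protein pool is associated, although intensities from different antibodies can't give us stoichiometry.

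The more realistic blind spot is what holds the proteins together. Sam68 binds RNA and AR-V7 binds DNA, so nucleic acid or another protein could bridge them in a whole cell extract, possibly after lysis. That would give reciprocal recovery with clean IgG lanes. It is plausible enough to prevent a claim of direct binding, but we would still be observing the proteins in a shared complex.

We should therefore read this as good evidence that Sam68 and AR-V7 specifically co-precipitate and associate in cell extracts, including at endogenous levels. Simple sticking to beads or antibodies is adequately answered by the planned controls. If we want to go further, repeating the precipitation with and without Benzonase, with digestion confirmed, would test nucleic acid dependence, while demonstrating direct contact would need purified proteins.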